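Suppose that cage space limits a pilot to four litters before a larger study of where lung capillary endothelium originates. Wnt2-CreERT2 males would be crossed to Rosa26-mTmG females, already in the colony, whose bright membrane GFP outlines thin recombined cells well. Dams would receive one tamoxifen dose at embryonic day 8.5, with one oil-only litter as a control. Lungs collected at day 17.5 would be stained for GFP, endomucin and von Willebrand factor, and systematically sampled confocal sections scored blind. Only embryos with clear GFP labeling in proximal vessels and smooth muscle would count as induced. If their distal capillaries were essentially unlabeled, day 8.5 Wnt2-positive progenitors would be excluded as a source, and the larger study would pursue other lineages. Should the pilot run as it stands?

Unlabeled capillaries exclude this source only if labeled capillary cells would be seen, and if any Wnt2-positive progenitors that produce them would have recombined the reporter.

Detection is well covered. Membrane GFP outlines thin cells, endomucin and von Willebrand factor help separate capillaries from larger vessels, and systematic blind scoring limits bias. The label is heritable, so nine days of division will not dilute it. The oil litter checks for tamoxifen-independent recombination, and lingering tamoxifen would broaden labeling rather than erase it.

Recombination is less secure. Labeled proximal vessels and smooth muscle show that tamoxifen arrived and that their own progenitors had enough active Cre. That vouches for capillary progenitors only if they belong to the same pool or express similar amounts of Wnt2, and neither is established. A separate subset with weaker expression would make less CreERT2, and one dose would give it only a short time to act.

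The choice of reporter therefore matters. The brightness of mTmG describes the signal after recombination, not how readily recombination occurs, and this allele needs more Cre activity than sensitive reporters such as Ai14. Strongly expressing progenitors could thus label the proximal structures while weakly expressing capillary progenitors stayed unmarked. Those embryos would pass the induction criterion and produce exactly the pattern taken as exclusion. Whether such a subset exists is unknown, but scoring more sections would not reliably resolve it, and the error would redirect the whole larger study.

More tamoxifen would risk losing pregnancies, and repeated doses would blur the time window. A more readily recombined reporter addresses the weakness within the same four litters, at the cost of obtaining the females. Its cytoplasmic signal can still be assigned to endomucin-positive cells in confocal sections.

The pilot should therefore run with Ai14 females in place of mTmG, scoring tdTomato and keeping the oil litter, since a sensitive reporter is more prone to background recombination. If capillaries remain unlabeled despite extensive proximal labeling, a substantial contribution from day 8.5 Wnt2-positive progenitors becomes unlikely, and turning to other lineages is justified.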